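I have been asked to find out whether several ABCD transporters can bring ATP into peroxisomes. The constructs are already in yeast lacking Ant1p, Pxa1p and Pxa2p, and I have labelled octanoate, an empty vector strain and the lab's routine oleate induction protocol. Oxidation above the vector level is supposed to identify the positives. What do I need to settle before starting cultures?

The medium matters most. Oleate would give me oleoyl-CoA, which seems to compete with ATP at ABCD2 and ABCD3 and could hide both. I'll grow everything, vector included, overnight on 2% ethanol with no added fatty acid or Tween 80, after checking that the promoter works without oleate. I can afford weaker induction because these cells still oxidize enough octanoate to measure. Since competition is only inferred from intact cells, I'll also give parallel cultures each transporter's preferred fatty acid and see whether its advantage over vector shrinks.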